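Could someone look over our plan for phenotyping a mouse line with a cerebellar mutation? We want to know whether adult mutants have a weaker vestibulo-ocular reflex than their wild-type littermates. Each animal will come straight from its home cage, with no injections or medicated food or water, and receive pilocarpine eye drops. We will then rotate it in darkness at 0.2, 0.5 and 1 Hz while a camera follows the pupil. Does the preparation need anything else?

Best answer: Video eye tracking depends on a pupil small enough for the camera to see its outline, and mouse pupils open wide in darkness. Pilocarpine is the usual solution because it contracts the iris sphincter through muscarinic receptors.

That solution comes into question when an animal also receives a drug that blocks those receptors. Informal experience, which is all there is to go on, says that pilocarpine alone cannot prevent excessive dilation after systemic scopolamine. For such an experiment, you would pilot the addition of brimonidine 0.2%/timolol 0.5%, which permits tracking in adult mice at 0.3 μg/g scopolamine, and you would give the same drops to the saline controls.

Your mice receive no systemic drugs at all, so the receptors are free to respond. Extra drops would bring a risk of systemic absorption and an unknown influence on gain, with no problem for them to solve. Run the experiment in the ordinary way:

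1. Apply your usual pilocarpine dose to every mouse, with the same volume for both genotypes.
2. Keep the interval between the drops and the recording the same for all animals.
3. Confirm that the camera has a clear pupil outline with the lights off, and calibrate as you normally do.
4. Present the three frequencies on the same schedule in both groups. Retesting within a session lowers gain by about a tenth, so do not give one genotype extra runs before the ones you analyze.
5. Keep your routine record of pupil diameter and lost frames through to the end of each session.
6. Calculate gain as the amplitude of slow-phase eye velocity divided by the amplitude of head velocity, and compare the genotypes at each frequency.

Your preparation needs no addition. Use pilocarpine alone in both the mutants and their littermates.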